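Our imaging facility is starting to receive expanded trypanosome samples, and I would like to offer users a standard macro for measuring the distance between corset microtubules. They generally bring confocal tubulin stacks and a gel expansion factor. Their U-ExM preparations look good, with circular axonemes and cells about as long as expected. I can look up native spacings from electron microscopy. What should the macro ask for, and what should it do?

Have the macro measure the corset's period over a wide range before it allows a narrow one. Ask for the gel factor and native centre-to-centre spacing, but use their product only to set an opening search of 0.8–2 times that value.

The reason is that good preparations still contain structures that expand unequally. With *T. brucei* in a 4.7-fold gel, you would calculate 235 nm but should anticipate around 300 nm, about six times the native distance. Neither cell length nor axoneme shape warns you of this.

Prompt users to mark ten or so flat areas on the coverslip side and select just the slices holding the array. Average those slices, run a 2D Fourier transform and locate the strongest band across the microtubules. Display two inverse transforms, with that band kept and with it removed, so users can confirm that it carries the stripes. Then process the full set using a window built around their mean and spread. Output period/native spacing next to the gel factor.

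Avoid hard-coding 300 nm, which has little testing beyond procyclic cells and one protocol. Require recalibration whenever the structure, species or preparation changes.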